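Size separation of plasma is meant to tell us what carries a drug. One fatty-acid-linked oligonucleotide emerges in an albumin-sized peak, so albumin gets the credit. Yet the peak can stay put when albumin is absent, possibly because scarcer proteins of similar size also bind the drug.

Now take a gel used to select self-cleaving DNA. You cut out the fast band, expecting shortened strands. But carried-over salt lets some intact, guanine-rich strands fold tightly and run there too, so apparent cleavage reads high. In both methods, one address can have several occupants, and we count them all as the one we came for.

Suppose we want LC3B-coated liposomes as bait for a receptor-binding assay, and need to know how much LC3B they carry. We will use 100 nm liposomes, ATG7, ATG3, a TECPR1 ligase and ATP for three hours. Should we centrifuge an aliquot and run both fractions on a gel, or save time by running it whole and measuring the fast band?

Notice that the quicker route trusts mobility alone while the reaction's other products are still present. Anything keeping pace with the desired product will be added to it. Lipidated LC3B-II corresponds to the cut DNA, and a reaction intermediate to the folded strands. We would overstate the coating, and might blame weak binding on the receptor when there was little bait.

The intermediate is AMPylated LC3B, made by ATG7 from ATP, and it can co-migrate with LC3B-II. Unlike a fold, it is a covalent modification, so desalting is no answer. But it is soluble, so choose the centrifuge. Spin at roughly 180,000 × g for 30 minutes without detergent, and run equal proportions of pellet and supernatant. Divide the fast pellet band by all the LC3B in both lanes. Establish pellet background with a no-ATG3 reaction, since leaving out ATP abolishes both species.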